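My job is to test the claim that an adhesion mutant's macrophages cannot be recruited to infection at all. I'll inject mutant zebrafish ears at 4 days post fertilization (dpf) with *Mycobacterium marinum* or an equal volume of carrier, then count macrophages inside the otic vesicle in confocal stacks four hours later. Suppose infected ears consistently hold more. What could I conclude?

The needle wound is the obvious objection, but the carrier controls receive the same wound.

I'm also counting behind a boundary, which misses any cells that approach without crossing. That applies here, since at 4 dpf macrophages enter the vesicle less readily than at 3 dpf and gather around it. It misleads when a conclusion rests on the size of a response, or on its apparent absence.

Mine would rest on a response being present. The claim allows no recruitment whatever, and overlooked cells outside cannot undo an excess that has already arrived inside. I could conclude that mutant macrophages can be recruited into an infected ear, though this wouldn't show that they respond as strongly as wild types.

I'll keep the age and the interior count, compare infected with carrier-injected larvae, and, given that result, report that recruitment is not abolished.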